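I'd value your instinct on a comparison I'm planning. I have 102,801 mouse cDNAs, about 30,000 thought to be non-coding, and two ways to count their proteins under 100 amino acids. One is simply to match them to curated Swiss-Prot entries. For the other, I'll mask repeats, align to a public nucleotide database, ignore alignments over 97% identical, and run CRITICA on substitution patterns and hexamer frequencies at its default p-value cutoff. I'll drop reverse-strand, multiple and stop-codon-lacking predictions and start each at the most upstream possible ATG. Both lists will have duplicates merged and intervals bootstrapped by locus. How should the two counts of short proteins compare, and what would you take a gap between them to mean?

Let's first ask what CRITICA was built for. It was developed on bacterial DNA, where coding regions are uninterrupted and homologues differ enough to reveal synonymous substitutions. Spliced cDNAs give us uninterrupted frames, and other mammals supply suitable divergence once we exclude near-identical matches. Bacterial start signals don't carry over, but we choose the ATG ourselves. The core requirements are met.

We do have far more non-coding sequence than a bacterium, so could chance reading frames fill our short list? To contribute a thousand calls, about 3% of the 30,000 non-coding clones would have to pass. A chance frame has no reason to favour synonymous changes or coding hexamers, and masking removes many misleading repeats. With a cutoff of about one in 10,000 and several candidate frames per clone, we would roughly expect tens of false calls, or a few hundred if the statistics transfer poorly. Pseudogene transcripts could add some, but chance frames are unlikely to explain a large gap.

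We also need to know what each list counts. Swiss-Prot favours characterized proteins, inherits annotation practices that overlooked frames under 100 codons, and generally groups isoforms in one entry. CRITICA can count short splice variants separately, along with some incomplete clones of longer genes, because both carry real coding signal. Mapping the extra calls to loci lets us distinguish these from independent small genes.

We should expect CRITICA to give clearly more short proteins, probably severalfold, on the rough order of thousands against hundreds. We would read the gap mainly as coding sequence that the curated catalogue underrepresents, much of it short variants of longer proteins, with a smaller set of new small-protein genes. We should report those groups separately and treat individual calls as candidates until translation is shown.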